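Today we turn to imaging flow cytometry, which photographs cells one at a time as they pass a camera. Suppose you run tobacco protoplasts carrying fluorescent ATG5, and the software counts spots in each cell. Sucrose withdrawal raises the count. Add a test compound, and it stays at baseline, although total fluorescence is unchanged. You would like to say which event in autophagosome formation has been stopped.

Think about what the software calls a spot. It needs a patch brighter than its neighborhood. Free ATG5 fails that test, and so does ATG5 shared among hundreds of tiny membranes. Photographing more cells cannot separate the two, so calling this failed recruitment may put the block too early.

You have to separate the pools physically. Take fed cells, starved cells with vehicle, and starved cells with compound, all handled as for the cytometer. Break them in cold sucrose buffer without detergent, clear the debris, save some lysate, and ultracentrifuge. Blot lysate and both fractions for ATG5 and ATG18, along with membrane and soluble markers. Express each pellet signal per membrane marker, then divide treated by vehicle. Measure ATG8 lipidation separately on a urea gel.

A falling ratio with stable totals supports a recruitment or retention defect. A steady or rising ratio with less lipidation suggests that the proteins arrived and the process then stalled. If lipidation also survives, suspect assembly. Remember that aggregates sediment too, so check that your protein floats with membranes.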